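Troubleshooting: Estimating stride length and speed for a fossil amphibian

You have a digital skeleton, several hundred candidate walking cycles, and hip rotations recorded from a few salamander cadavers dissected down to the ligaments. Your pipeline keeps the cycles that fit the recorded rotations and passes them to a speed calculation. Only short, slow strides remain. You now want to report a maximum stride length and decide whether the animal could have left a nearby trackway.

A quick answer could understate stride length and wrongly dismiss the trackmaker, because the filter can delete real walking. A living salamander can extend its hip roughly 20° past a cadaver maximum, and cadavers can disagree by twice that.

Repair the filter before calculating speed.

1. Restore the discarded cycles, except those that drive bones through each other, dislocate the hip, or lie far beyond plausible variation.
2. Compare whole cycles with the bone poses a living salamander uses when walking, preferably from biplanar X-ray video. Give this comparison the most weight.
3. Find each disputed pose's angle to the nearest cadaver pose, arccos((trace(AᵀB) − 1)/2), where A and B are their rotation matrices. Set it beside the spread of individual specimens' limits.
4. Calculate stride length and speed under both measured and widened limits, and publish both.

If the trackway verdict changes, the cadavers cannot decide it. The 20° figure has little evidence behind it, so try several widenings informed by your own specimens. Surviving the filter does not show that a stride was used.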